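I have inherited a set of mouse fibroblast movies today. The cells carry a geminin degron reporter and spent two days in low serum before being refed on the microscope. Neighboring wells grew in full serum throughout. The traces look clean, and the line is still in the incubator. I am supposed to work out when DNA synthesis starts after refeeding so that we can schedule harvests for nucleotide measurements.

Reporter onset only gives me APC/C-Cdh1 inactivation. In starved and released MCF10A, detectable replication trails it by roughly an hour, unlike in cycling cells, so I could harvest too soon. That evidence is narrow, and my fibroblasts need their own number. I will film both conditions, pulse EdU for 10–15 minutes, fix immediately, and bin matched cells by time since onset, using one onset detector throughout. The point where median EdU rises and stays above reporter-low G1 background gives each condition's delay. Entry is then onset plus that delay minus refeeding time.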